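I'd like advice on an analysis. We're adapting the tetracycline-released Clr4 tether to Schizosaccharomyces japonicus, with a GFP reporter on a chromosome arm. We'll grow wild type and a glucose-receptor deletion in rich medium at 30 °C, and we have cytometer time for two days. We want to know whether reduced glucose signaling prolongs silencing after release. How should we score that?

Your deletion acts before the clock starts. When groups acquire a state under different conditions, later differences may reflect what they acquired rather than how well they kept it. A mutant that silences GFP weakly could thus be scored as forgetful despite normal inheritance.

There is a precedent in S. pombe, though the evidence is limited. Both git3Δ and low glucose reduce the anti-silencing protein Epe1 and enhance boundary spreading, but unlike epe1Δ they impair tethered silencing before tetracycline. Nobody knows why, so your species needs its own check.

Let untreated samples decide the scoring. Gate at the 99th percentile of GFP-negative cells, and overlay the mutant's histogram on silenced wild-type and unsilenced controls. If the strains start alike, score final divided by initial off fraction, against both hours and doublings. If the mutant starts brighter, report that defect, because no denominator restores equal chromatin. Should it contain a distinct off population, consider sorting those cells before release, checking H3K9 methylation by ChIP, and following them with and without tetracycline. Your conclusions would then cover only that subset.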